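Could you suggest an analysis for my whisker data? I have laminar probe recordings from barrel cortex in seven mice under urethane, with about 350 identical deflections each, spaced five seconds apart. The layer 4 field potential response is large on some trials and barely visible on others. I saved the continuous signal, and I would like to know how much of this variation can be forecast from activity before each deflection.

A hasty score would be too high if it came from the trials used for fitting, or if a filter smeared the response backward into the baseline. Use causal filtering and set aside 30% of trials.

The frequency band of the state predictor becomes a concern in awake animals, whose cortical states differ well above 5 Hz, so that it needs tuning. Your mice were under urethane, where slow fluctuations dominate. The conventional 1–5 Hz band was developed for anesthetized cortex, so use it as usual.

Take the first 25 ms of each layer 4 response, subtract its onset voltage, and reduce the waveforms to two principal components. Your first predictor is the mean voltage over the last 10 ms before onset minus the mean from 1000 to 200 ms before onset. Your second is 1–5 Hz power divided by 1–50 Hz power over the preceding two seconds. Fit the component weights on the training trials, report variance explained on the reserved trials along with the band, and confirm that shuffling trials abolishes the prediction.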